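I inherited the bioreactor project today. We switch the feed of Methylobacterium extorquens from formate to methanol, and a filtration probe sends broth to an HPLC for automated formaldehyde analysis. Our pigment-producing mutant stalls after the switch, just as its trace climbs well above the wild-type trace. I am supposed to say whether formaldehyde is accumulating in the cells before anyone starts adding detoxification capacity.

A quick yes would mistake formaldehyde in the broth for formaldehyde in the cells. However precise the HPLC is, it sees only filtrate, and a leaky strain with a normal internal pool could give this trace.

I therefore need pellets and viable counts from both strains. I'll make sure OD600 is around 0.2 or higher at the switch and draw samples every two hours from the start, since internal peaks can come hours before external ones. Wild type spikes too, so it gets the same schedule.

Each time, I'll plate dilutions, promptly spin down 5 mL, and remove all the broth. I'll resuspend in a measured volume of buffer, bead-beat for five one-minute rounds with ice between them, and assay cleared lysate with Purpald and periodate at 550 nm. Multiplying lysate concentration by resuspension volume and dividing by total cell volume gives the pool. Residual broth volume times broth concentration estimates carryover.

If the pool exceeds wild type's while counts drop, detoxification is worth pursuing. If both stay normal and formate also escapes, I'll suspect carbon loss. Neither pattern would prove causation.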